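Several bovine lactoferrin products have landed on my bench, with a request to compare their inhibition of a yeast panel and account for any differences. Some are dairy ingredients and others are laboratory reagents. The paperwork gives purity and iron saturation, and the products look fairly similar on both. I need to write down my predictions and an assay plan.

I could multiply purity by the unfilled fraction of iron sites, but that would predict a near tie and overlook fragments. Mostly intact protein may be some 16-fold less potent than fragmented dairy material, and removing its iron need not close the gap.

So my predictions must wait for SDS-PAGE. I will load about 2 μg to see the main band and 100 μg to see minor pieces, then check by MALDI-TOF. Fragment-rich, low-iron lots will be my provisional favourites, although the evidence covers few products.

I also need every source in three iron states. One portion stays untouched, one is dialysed for a day each against pH 3 citrate and water, and one receives two irons per protein as ferric nitrilotriacetate before dialysis. With protein and iron remeasured, I will assay everything together up to 1,024 μg/ml. Comparing depleted portions tells me about source, while comparing within products tells me about iron.

Should activity outlast dialysis but disappear with loading, I cannot conclude that sequestration explains everything. Fragments may be retained, and iron hinders proteolysis. Testing size fractions would be my next move.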